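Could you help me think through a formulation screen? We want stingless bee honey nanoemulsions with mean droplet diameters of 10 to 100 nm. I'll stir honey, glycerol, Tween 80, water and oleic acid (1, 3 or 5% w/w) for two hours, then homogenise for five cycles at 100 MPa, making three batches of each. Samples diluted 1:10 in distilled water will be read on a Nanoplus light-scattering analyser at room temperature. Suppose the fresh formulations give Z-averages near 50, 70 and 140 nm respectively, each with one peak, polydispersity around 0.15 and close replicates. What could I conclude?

I'd first ask whether light scattering could make oversized droplets look small. The 70 nm reading would need to be at least 30% too low, yet intensity weighting favours larger droplets. Residual honey and glycerol might raise viscosity by roughly 10 to 30%, which also inflates sizes if I enter water's value. Multiple scattering can shrink readings, but such a large error seems unlikely with small droplets at 0.1 to 0.3% oil.

Next I'd check whether surfactant runs out. Using six times oil volume divided by diameter, I get roughly 1.3, 2.9 and 2.4 square metres of interface per gram. At roughly 2 mg per square metre, that needs 0.3 to 0.6% Tween 80. The levelling area could reflect limited surfactant, although with several percent Tween I'd suspect homogenisation limits instead. Tenfold dilution still leaves total Tween well above its micellar threshold of roughly 0.002%, so I wouldn't expect it to strip the droplets.

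I'd conclude that the fresh 1% and 3% formulations reproducibly meet your mean size target with fairly narrow distributions, while 5% misses under these conditions. I'd take the first two into storage testing, since these readings establish neither shelf life nor encapsulation of honey, which will mostly remain in the water phase.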